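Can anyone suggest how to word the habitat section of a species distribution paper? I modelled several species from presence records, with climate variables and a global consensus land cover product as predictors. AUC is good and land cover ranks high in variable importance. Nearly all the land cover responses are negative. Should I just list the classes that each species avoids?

Not yet. A consensus score can be low because a class is scarce or because the contributing maps disagree about it. Species recorded in badly classified places can therefore respond negatively to almost every class. A model can predict well from that signal, so neither AUC nor importance establishes that it describes habitat.

Put all the response directions in one table. Contrasting classes falling with none rising is the warning sign. Then do the main test: build a raster of the highest land class score per pixel, counting classes you dropped and ignoring open water. View it alongside your predictions and plot its distribution for presences and for background points. Judge the difference between them, as there is no fixed cutoff.

If suitable places fall toward the low end, say that they coincide with uncertain land cover, which could mean mosaics, ill-fitting categories or mapping mistakes. Claim neither avoidance nor edge preference. How much this biases models is unknown, so check your own sites against ground observations or independent, detailed imagery.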